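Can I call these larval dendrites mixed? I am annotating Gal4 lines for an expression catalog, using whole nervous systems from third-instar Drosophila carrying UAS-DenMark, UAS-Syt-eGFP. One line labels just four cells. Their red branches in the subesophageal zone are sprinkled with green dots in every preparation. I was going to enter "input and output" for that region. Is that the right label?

Green dots appear wherever Syt-eGFP accumulates, whether or not your driver caused its expression. This reporter can label the subesophageal zone with unrelated drivers, so neither sparseness nor consistency establishes output. That observation comes from one laboratory, so check it in your larvae.

Cross your reporter stock to a strain without Gal4, then stain and image the offspring beside your samples with matching settings. Retain dots that clearly exceed the controls and track your cells' membrane-labeled branches in individual slices. Meanwhile, enter "input suggested, output unresolved pending a reporter-only control."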